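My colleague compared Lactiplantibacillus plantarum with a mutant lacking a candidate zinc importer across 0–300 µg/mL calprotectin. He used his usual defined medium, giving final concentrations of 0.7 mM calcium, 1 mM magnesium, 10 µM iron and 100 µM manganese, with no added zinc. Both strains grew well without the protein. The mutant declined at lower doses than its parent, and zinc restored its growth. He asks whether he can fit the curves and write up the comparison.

Yes, he can analyze the experiment as it stands. These comparisons can mislead when manganese and zinc are both scarce. Calprotectin then deprives the parent of manganese too, and the gap caused by defective zinc uptake may vanish. That situation calls for a main series with excess manganese, around 25 µM, and no added zinc.

His wells already contain 100 µM manganese. The highest protein dose binds only 300/24, or 12.5 µM, leaving most of it available. There is no reason to reformulate the medium or repeat the series.

He should look through the raw curves, normalize each strain to its own protein-free culture in the same medium, and fit the dose responses as usual. He can report IC50 values wherever the fits converge, stating that they apply to this medium. The mutant's greater sensitivity, together with its recovery on zinc, supports a role in zinc uptake.

Calprotectin assays have given mixed results between laboratories, so he should make the routine checks before assigning the function firmly. These are complementation and a TPEN test with zinc rescue in rich medium.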